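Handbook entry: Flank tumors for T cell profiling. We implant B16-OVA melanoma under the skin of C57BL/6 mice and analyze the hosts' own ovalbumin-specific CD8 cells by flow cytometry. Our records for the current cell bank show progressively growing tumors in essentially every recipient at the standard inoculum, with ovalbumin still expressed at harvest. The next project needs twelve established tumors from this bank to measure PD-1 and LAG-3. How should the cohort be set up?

Implant as usual and leave immunity intact.

1. Review the take records. When an early CD8 response rejects an antigenic line, one 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can rescue the cohort, with CD8 cells returning by about three weeks. This bank already establishes reliably, so there is nothing to rescue.
2. Inject the standard cell number without antibody. Depletion would disturb the response you want to measure, and interference at implantation can compromise later immunotherapy.
3. Keep the same passage range and mouse source, because the records apply to those conditions.
4. Measure tumors regularly and harvest at the usual size, within humane endpoints, so that samples are comparable. Weigh each one to calculate CD8 cells per gram.
5. Stain for CD8, CD44, CD62L, PD-1 and LAG-3, adding an ovalbumin peptide multimer to identify the antigen-specific cells.
6. Stimulate part of each sample with peptide and measure interferon gamma, because inhibitory receptors alone do not prove that function has been lost.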